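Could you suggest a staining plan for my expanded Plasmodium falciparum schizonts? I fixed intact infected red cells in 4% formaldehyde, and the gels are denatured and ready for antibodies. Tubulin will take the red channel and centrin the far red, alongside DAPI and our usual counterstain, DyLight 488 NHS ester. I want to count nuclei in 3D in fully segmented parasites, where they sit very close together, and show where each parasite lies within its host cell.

Put 3% BSA in the dye solution itself, with the ester at 10 µg/mL in PBS. This outlines the red cell membrane, parasite membrane and nuclear envelope. In plain PBS, even after BSA blocking, the dye instead highlights protein-dense structures such as rhoptries. Subtract the NHS channel from DAPI to sharpen the divisions between nuclei, build surfaces with an automatic threshold, and inspect for merges and splits. Evidence is limited, so first try both diluents on pieces of one gel, looking for nuclear rims and intact interiors after subtraction.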